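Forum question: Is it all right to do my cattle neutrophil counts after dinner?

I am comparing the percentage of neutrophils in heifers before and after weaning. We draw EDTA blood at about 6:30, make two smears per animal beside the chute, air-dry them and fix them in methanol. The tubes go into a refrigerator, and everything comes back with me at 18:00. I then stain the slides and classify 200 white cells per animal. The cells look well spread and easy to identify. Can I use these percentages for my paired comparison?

Best answer: Yes, you can use them as they are.

An evening start would be a real problem if you were isolating live neutrophils from those refrigerated tubes. The cells keep aging at 4°C, whether the anticoagulant is EDTA or acid citrate dextrose, and roughly a third can be apoptotic after twelve hours. For viability, phagocytosis or oxidative burst, you would need transport that allowed isolation to begin within three hours of bleeding.

You made and fixed your smears at the chute, though. Those cells were preserved as they were that morning and cannot go on to become apoptotic. Whatever happens in the tubes afterward has no bearing on your slides.

Keep the slides dry, stain them as usual and count in the monolayer, ideally without knowing which visit each came from. Divide the neutrophils by the 200 white cells counted and multiply by 100. Then subtract each heifer's percentage before weaning from her percentage afterward, and analyze those paired differences. Your timetable can stay as it is.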